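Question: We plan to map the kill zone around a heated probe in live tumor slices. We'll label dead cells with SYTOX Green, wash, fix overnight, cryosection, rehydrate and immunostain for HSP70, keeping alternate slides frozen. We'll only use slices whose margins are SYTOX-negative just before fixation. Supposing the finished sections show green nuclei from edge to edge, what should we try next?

Best answer: Most people would worry that the whole slice died in culture, but your check of the margins excludes that.

Consider instead that you label at one time and read at another. A marker still mobile in between can tag bystanders. Immunologists meet this when catching single cells' secretions in tiny open particles: antibody drifts through the shared liquid, and cells that secreted none look positive.

Your kill zone is the source, the staining buffer is the shared liquid, and the bystanders are cells that were alive until fixation. You would overstate death and lose the boundary. SYTOX Green can remain localized through fixing and cutting, then spread to all nuclei when sections get wet. Leftover dye probably enters the newly permeable cells, though that hasn't been tested.

So go to your alternate slides. Let them warm in a closed container with desiccant, air-dry them in the dark, and image whole sections with nothing on them. Even a quick first look in buffer won't protect the pattern. Confirm that you see a green zone with dark margins, then stain for HSP70. Register the new image to the dry one by the outline and probe hole, and draw the kill zone from the dry image alone.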